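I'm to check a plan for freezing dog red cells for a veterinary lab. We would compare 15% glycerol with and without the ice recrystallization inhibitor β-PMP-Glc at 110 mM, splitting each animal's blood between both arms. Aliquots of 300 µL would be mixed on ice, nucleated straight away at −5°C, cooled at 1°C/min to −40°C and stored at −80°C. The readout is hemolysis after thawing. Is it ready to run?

Variation between dogs is the obvious worry, but every animal supplies its own control. I'm less comfortable that the cells meet the additive only briefly, and only in the cold. That treats it as something that acts on ice alone. A small molecule may also act on cells, and entering a cell or settling into its membrane can take warmth and time. Cutting that contact short may change what it does as well as how much.

With this compound, ordinary red cell freezing shows an actual reversal. Five to ten minutes at room temperature makes it protective, while cold or skipped incubation leaves integrity 10–20 percentage points below glycerol alone. Perhaps additive stranded outside adds osmotic stress, but the cause is unknown. The evidence is narrow, so for dog cells I have only a suspicion. If it holds, our treated tubes will lyse more, and we'll decide that the species can't tolerate a compound that might have helped it.

So I want a pilot first. I'll take 10 minutes at room temperature as the starting condition and compare 0, 5, 10 and 30 minutes, both warm and on ice, each with its own glycerol control. Additions will be staggered so that every tube gets its intended time. I'll also titrate above and below 110 mM, without treating less as safer, since 55 mM can fall below the control too. If dog cells share the problem, the cold tubes should trail their controls and the briefly warmed ones should lead. The main run will use whichever incubation gives the best integrity after thawing.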